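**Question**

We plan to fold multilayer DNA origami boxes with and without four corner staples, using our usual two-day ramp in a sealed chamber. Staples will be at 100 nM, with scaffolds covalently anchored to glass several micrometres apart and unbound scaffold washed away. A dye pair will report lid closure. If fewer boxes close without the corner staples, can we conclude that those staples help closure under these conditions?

**Best answer**

Evaporation is the obvious concern over two days, but your chamber is sealed. The lengthy treatment does resemble cases where overprocessing reduces useful output, as when excessive sonication weakens bacterial extracts for protein synthesis. In solution, origami can finish folding in 1–4 hours within a narrow window, and continued warmth appears mainly to add multimers. There, you would find the window by light scattering and cool quickly after it, lest clumping distort the comparison.

However, multimers require structures to meet. Yours are fixed micrometres apart, much farther than they can reach, and there is no free scaffold to make partners. Clumping therefore cannot explain a difference in closure.

So yes, given a reproducible difference, you can draw that conclusion. Run both versions through your usual two-day ramp, count the closed fraction among boxes carrying both dyes, and compare across independent chambers.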